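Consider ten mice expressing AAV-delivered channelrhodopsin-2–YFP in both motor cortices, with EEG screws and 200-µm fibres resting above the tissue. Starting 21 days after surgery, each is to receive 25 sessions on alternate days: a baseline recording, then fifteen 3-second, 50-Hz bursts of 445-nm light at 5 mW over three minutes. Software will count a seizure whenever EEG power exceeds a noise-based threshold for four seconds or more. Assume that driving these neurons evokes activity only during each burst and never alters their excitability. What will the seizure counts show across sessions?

I notice that the threshold comes from noise, presumably in the unlit baseline, whereas stimulation adds both light and evoked activity. Neither cancels, so power may well cross the threshold during a burst. But each burst lasts three seconds, and a count requires four. With one burst roughly every twelve seconds, the nine-second gaps should keep them from merging.

Could the light itself supply the extra second? Photoelectric artefacts essentially follow the illumination. Heat lingers longer, but 5 mW at a duty cycle of at most 25% averages no more than 1.25 mW. I would roughly estimate local warming of a degree or less, well short of the several degrees normally needed to provoke seizures. With two days between sessions, heat cannot accumulate either.

I also wonder whether the software could stretch a burst. A power window of a second or more could smear a strong three-second response past the cutoff, whereas a short window would not. Nothing here indicates such heavy smoothing, and passing a synthetic three-second burst through the detector would check it. Any such counts would be locked to the stimulus, with no discharge outlasting it in the raw trace.

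Under the stated assumption, I expect counts at or near zero across all 25 sessions, with no upward trend and perhaps an occasional movement artefact. The evoked responses are too brief to qualify, and nothing makes them lengthen with repetition.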